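The labelling enzyme APEX2 weighs about 27 kDa. Fused to the N-terminus of the protein Tau, it can abolish binding to cells, although Tau's known binding repeats lie far away. It probably covers a second binding region. With the enzyme at the other end, Tau binds.

An addition can also create activity. In yeast, extra copies of a protein with a short foreign tail can rescue a defect that the normal protein cannot. The mechanism is unknown, and a detection tag at that end can reproduce the misleading rescue.

Either way, an apparently unimportant position decides the result.

**Worked case**

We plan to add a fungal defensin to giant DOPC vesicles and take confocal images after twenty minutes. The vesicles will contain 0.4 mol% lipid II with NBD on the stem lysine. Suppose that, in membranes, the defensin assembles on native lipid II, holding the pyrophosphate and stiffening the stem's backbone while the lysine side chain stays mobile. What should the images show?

The reporter hangs from a seemingly idle position within a region that the partner uses. Added bulk reaches beyond its point of attachment and can disturb neighbouring contacts. The mobile lysine resembles Tau's apparently spare end, and NBD resembles the enzyme. The yeast case warns that analogy cannot give the direction of the error. That is a particular fact about this system: the vesicles may well stay uniform, wrongly suggesting that no assembly occurs.

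A dye on the lysine can hide clustering by a stem-binding ligand even when that side chain moves freely. Interference is the likely reason, though the evidence covers one defensin, and whether binding or later assembly fails is unknown. Put NBD at the far end of the undecaprenyl tail, keep the probe at 0.4 mol%, and look for patches absent from untreated vesicles. Verify them without dye by atomic force microscopy, comparing bilayers with and without 1 mol% native lipid II.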